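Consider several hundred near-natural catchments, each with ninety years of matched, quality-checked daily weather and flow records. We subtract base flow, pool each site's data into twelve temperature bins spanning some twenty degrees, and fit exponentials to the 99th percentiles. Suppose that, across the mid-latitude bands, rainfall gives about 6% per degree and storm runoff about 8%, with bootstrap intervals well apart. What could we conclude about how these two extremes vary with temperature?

The size of the contrast sets the bar for any artefact. Compounded over twenty degrees, 6% per degree raises extreme rainfall about 3.2-fold, while 8% raises extreme storm runoff about 4.7-fold. Their ratio therefore grows by roughly 45% from the coldest conditions to the warmest.

Pooling ninety years could confound the fits if warm decades also happened to yield more runoff per unit of rain. However, the bins are separated mainly by seasons and daily weather, whereas decadal mean temperatures typically differ by around a degree or less. Every decade therefore contributes to nearly every bin. Matched records also expose both variables to the same wet and dry periods, so shared fluctuations largely cancel. To create the gap, decades would have to be strongly sorted among bins and differ greatly in runoff efficiency, in the same direction across hundreds of catchments with little human alteration. That is unlikely.

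Base flow subtraction could also tilt the runoff curve. A constant proportional error would leave the slope untouched, so the error would need to change by tens of percent across the temperature range. Because the largest storm flows are usually dominated by the fast component, a bias that large and consistent is also unlikely.

The reasonable conclusion is that, in these mid-latitude catchments and over the sampled range, both extremes increase with temperature, and storm runoff increases more steeply, by about two percentage points per degree. Rainfall lies close to the Clausius–Clapeyron rate of roughly 6 to 7%, and runoff somewhat above it. This is physically plausible, since heavier rain can exceed infiltration and storage thresholds and so produce disproportionately more runoff, with snowmelt contributing in places. The figures describe observed scaling with daily temperature, and do not by themselves identify the mechanism or give the response per degree of long-term warming.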